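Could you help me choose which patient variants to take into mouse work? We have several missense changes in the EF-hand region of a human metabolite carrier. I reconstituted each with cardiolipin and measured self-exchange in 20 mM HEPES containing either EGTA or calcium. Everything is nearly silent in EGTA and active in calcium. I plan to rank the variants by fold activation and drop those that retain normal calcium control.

Repeat the assays with about 1.5 mM free Mg²⁺ in both buffers before dropping any variant. Include magnesium during reconstitution and washing, and allow for its binding to EGTA. At low salt, chelation alone can silence anionic proteoliposomes, probably by destabilising them, so calcium could make even a broken sensor look normal. Run a construct without the EF-hand region alongside. If it responds similarly, your ratios do not measure sensing. Rank by fold activation only if the wild type still responds and that construct does not. Otherwise, compare rates per incorporated protein.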